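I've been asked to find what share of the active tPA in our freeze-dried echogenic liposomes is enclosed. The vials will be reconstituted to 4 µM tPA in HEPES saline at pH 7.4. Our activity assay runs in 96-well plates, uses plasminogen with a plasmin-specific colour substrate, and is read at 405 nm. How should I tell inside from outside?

Comparing intact and lysed samples would be simplest, though it treats hidden enzyme as silent. Supposedly silent things can do plenty, as when an overproduced, crippled enzyme still makes enough biotin for bacteria to grow. In these liposomes, enclosed tPA can cleave small peptides and be counted as external. Labs differ on that, so anyone using a direct peptide assay should check for activity that survives the inhibitor PAI-1 until detergent is added.

But that error needs tPA's substrate to reach it. Mine is plasminogen, a large protein from which enclosed tPA is shielded, and my colour reports only the plasmin formed.

So I'll make the ordinary comparison. I'll incubate aliquots for five minutes with buffer or 0.5% Triton X-100, read each against standards with matching detergent, and report 100 × (1 − intact/lysed).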